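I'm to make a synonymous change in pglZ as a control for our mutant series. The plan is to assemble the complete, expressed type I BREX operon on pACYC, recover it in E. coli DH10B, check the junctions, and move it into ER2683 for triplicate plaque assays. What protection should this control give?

I notice that the construct spends generations active in one strain before being judged in another. If activity costs anything there, cells that lose it will dominate. I remember that heat-sensitive yeast can regain their unstable protein, possibly through a selected mutation, while an unrelated deletion gets the credit. Similarly, damage between my junctions could abolish protection, and I'd start inventing stories about codon usage.

So I can't count on the normal hundredfold. DH10B assemblies of this operon come back inactivated, probably because working copies harm the cells, whereas direct recovery in ER2683 gives correct clones. I'll make ER2683 the first and only host, sequence several plasmids in full, and assay a verified clone beside the wild type and empty vector.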